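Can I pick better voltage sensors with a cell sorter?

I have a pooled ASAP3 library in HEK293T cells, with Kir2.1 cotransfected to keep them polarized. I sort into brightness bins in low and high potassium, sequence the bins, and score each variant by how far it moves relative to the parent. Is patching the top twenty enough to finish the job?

Best answer: No, change the channel and sort again. Kir2.1 alters ASAP-type sensors themselves, shrinking the response and moving its midpoint positive. Expect ASAP3 to lose about half its signal. A single substitution can make that loss much larger or smaller, so your bins may reward tolerance of Kir2.1. Dividing by the parent leaves this bias in place, and patching winners cannot retrieve what you discarded.

Try Kir2.2, which interferes only weakly. Its suitability for your sort is unproven, so titrate its DNA against measured resting potential.

Before sorting, clamp the parent and several variants from −120 to +80 mV, with and without Kir2.2. Normalize fluorescence to −120 mV, take ΔF = F(−120) − F(+80), and calculate loss = 1 − ΔF(with channel)/ΔF(alone). Fit a Boltzmann curve to each cell for its midpoint. Go ahead if losses are around a tenth or less, midpoints barely move, and the variants keep their order.

If you cannot replace Kir2.1, try the S1 substitution A79W, checking its protection and kinetics in your backbone.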